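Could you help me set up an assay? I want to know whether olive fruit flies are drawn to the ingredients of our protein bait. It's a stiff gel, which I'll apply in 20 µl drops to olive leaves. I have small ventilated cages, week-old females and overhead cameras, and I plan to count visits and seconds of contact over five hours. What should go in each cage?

Start from the fact that you can't offer those ingredients without also installing an object on the leaf. The means of delivering a treatment can produce a response unaided, and unless the control shares it, the treatment looks stronger than it is. In mice, for example, the DNA tags inserted so that a gene can later be deleted in one tissue sometimes cripple it everywhere, possibly by disturbing RNA processing. The local deletion then takes the blame.

Your gel is the delivery device. If you set it against water or bare leaf, every inspection of a moist lump would count towards the recipe. Drosophila suzukii visits plain agar much more than water, sometimes about as much as food. I can only suspect the same of olive flies, so build in the test.

Give each cage two drops on opposite leaves, with sides randomised and a separate drinker. Some cages get bait and plain agar, and others get agar and water. For the blank, try 1–2% agar with nothing added, dispensed at 20 µl, and check in an empty cage that it keeps a bait-like shape for five hours. Analyse the pairings separately, counting cages as replicates. Agar against water will tell you whether your flies respond to the blank itself. Base any claim about ingredients on bait against agar.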